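A molecule can be abundant and still invisible, if the patch your antibody recognises is tucked away. Some protein assemblies survive the detergent used for Western blots. An attached tag called SUMO then goes undetected, presumably enclosed by remaining structure, although other antibodies find the band. Separate the subunits and SUMO appears.

Or take C1r, a plentiful blood protein. Certain small antibodies bind it tightly when it is purified, yet barely register it in serum, where a calcium-dependent complex probably covers their sites. Remove the calcium and you get signal. Each time, one successful detection says little about the next.

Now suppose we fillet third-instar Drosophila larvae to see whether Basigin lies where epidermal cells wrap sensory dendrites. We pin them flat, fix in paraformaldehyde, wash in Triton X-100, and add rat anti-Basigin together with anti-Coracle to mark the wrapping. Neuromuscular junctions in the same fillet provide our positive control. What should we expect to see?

Notice that we modify the sample before probing, and trust one location to speak for another, though sites may be hidden in only one. Junctions are our purified C1r, epidermis is our serum, and fixed Basigin may resemble that stubborn assembly. The mechanism is unknown, but expect no specific epidermal signal. Even with a suitable detergent, you would get bright neurons and junctions and wrongly assign all the Basigin to them.

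Unlike those two cases, we have no established way to uncover the site afterwards, so we get there beforehand. Put the primary on living fillets for 15 minutes, at 1:100 in detergent-free saline. Rinse three times and fix for 18 minutes in 4% paraformaldehyde. Then use Tween-20 instead of Triton, a separate reported requirement of this antibody. Now expect labeled cell borders and some dendrite segments, overlapping Coracle.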